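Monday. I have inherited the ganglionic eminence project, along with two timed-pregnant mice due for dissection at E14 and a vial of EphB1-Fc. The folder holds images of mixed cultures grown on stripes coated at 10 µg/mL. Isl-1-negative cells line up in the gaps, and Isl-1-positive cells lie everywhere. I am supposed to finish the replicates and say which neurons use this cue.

Simply repeating this won't settle it. I know the coating repels the presumptive interneurons, but stopping a cell can take more protein, so the striatal cells could be sensing EphB1 and moving on anyway.

My main condition therefore needs to be 50 µg/mL, preclustered with 80 µg/mL fluorescent anti-human IgG. I'll run 10 µg/mL with 30 µg/mL antibody beside it, and give each its own Fc control at equal molarity and antibody concentration.

After two days I'll fix, stain and score the Isl-1 classes separately, since opposite responses could cancel. I want somata per unit area, expressed as D_on/(D_on + D_off). A useful dose puts striatal cells above 0.5 and interneurons below it, with Fc near 0.5.

If the striatal cells stay scattered, I'll compare Src phospho-Y418 on and off the stripes. A difference would justify more protein. If they gather, I'll need movies before calling it arrest. I shouldn't treat 50 as an optimum, either, because the evidence is thin and our lot may behave differently.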